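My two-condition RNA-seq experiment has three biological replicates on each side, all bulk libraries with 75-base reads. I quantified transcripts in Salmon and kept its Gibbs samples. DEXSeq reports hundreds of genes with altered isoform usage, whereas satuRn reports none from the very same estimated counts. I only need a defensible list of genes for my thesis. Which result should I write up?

**Best answer:** I would write up neither yet. Reads shared between isoforms add variance that can drive DEXSeq's false discovery rate to several times its nominal level. Meanwhile, satuRn has so little power at three replicates that its silence tells you almost nothing.

Load the data with catchSalmon and form `catch$counts / catch$annotation$Overdispersion`. Make a DGEList from this with gene identifiers, then run filterByExpr, normLibSizes and glmQLFit. Pass the fit, identifiers and condition coefficient to diffSplice (edgeR 4.6 or newer), and extract genes with topSplice. This offers good power with false discoveries held in check.

The same divided values improve limma and DEXSeq, although only DEXSeq's gene-level results become trustworthy. Do not feed them to satuRn, which ranks better on raw estimates, or expect them to repair DRIMSeq.

These recommendations come from simulations, and others have had mixed outcomes. For your thesis, plot biological coefficient of variation against abundance for both versions of the counts, and see whether the highly ambiguous transcripts fall back into line after division.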